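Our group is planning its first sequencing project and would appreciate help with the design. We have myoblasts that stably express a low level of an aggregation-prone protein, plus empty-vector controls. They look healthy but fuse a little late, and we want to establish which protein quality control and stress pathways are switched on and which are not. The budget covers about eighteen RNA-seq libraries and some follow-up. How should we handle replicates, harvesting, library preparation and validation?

I would use two lines, three stages and three biological replicates, sampling proliferating cells and days one and three of differentiation. Independently derived, passage-matched pools make the best replicates. With only one line each, run three separate differentiations and validate in fresh pools. If you expect very subtle effects, choose two stages with four replicates.

Match confluence and time since feeding, lyse directly in the dish, and process both lines together. Score fusion in parallel wells, because delayed differentiation itself changes expression. The proliferating samples will be your cleanest comparison.

Submit about 500 ng of DNase-treated RNA with RIN above 8 for stranded poly(A) libraries, prepared in one batch, at 30 million 100-base read pairs each. Use DESeq2 with batch, line, stage and their line-by-stage interaction, then test heat shock, ATF4, XBP1, ATF6, NRF2, proteasome and autophagy gene sets.

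Validate in fresh cultures by qPCR, including XBP1 splicing, and blot for phospho-eIF2α, HSP70 and your protein in soluble and insoluble fractions. RNA misses much of protein clearance, so also measure proteasome activity and LC3-II with and without bafilomycin. Use heat shock, thapsigargin or MG132 as positive controls. These only show that large responses are detectable, so report negatives as "not detected" rather than "off".

In particular, a mild, chronic integrated stress response can leave phospho-eIF2α, CHOP and other ATF4 targets flat, possibly through feedback. If yours are, try an ATF4 upstream open reading frame reporter, normalised to constitutive GFP, by flow in unfused myoblasts. Its sensitivity there is uncertain, so look for a reproducible rise over empty-vector cells that the inhibitor ISRIB reverses and falling GFP doesn't explain.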